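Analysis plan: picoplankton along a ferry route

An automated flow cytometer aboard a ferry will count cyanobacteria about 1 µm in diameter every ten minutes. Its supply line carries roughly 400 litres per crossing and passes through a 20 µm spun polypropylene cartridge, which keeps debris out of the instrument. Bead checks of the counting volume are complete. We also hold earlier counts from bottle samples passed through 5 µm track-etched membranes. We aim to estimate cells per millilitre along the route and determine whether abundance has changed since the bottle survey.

Before comparing the surveys, we will establish what fraction of cells reaches the cytometer. A cartridge rating describes the large particles that are stopped and does not guarantee passage of small ones. Unlike a membrane with discrete holes, a fibrous wall catches small cells throughout its thickness. At 20 µm it may remove a third to a half of our targets, which would resemble an ecological decline. Bead checks at the instrument cannot reveal this upstream loss.

1. Our first replacement candidate will be 35 µm pleated polypropylene, which can pass these cells about as well as a 5 µm track-etched membrane. The coarser rating is the important change, since a pleated 20 µm element can lose nearly as many as a spun one.
2. We will dilute a Synechococcus culture in seawater medium and pump it through the entire supply line at operating flow. The candidate, the installed cartridge and the old membrane will each be run in replicate.
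3. From cytometer counts, we will calculate recovery as (outlet concentration × outlet volume) / (inlet concentration × inlet volume).
4. Each cartridge's recovery will be divided by the membrane's, to allow for losses in the shared plumbing. We will accept a ratio near one and try a coarser grade if it is clearly lower.
5. We will repeat the check with a full crossing's volume of natural water, sampling early and late because accumulated debris may change retention. Only then will we order the season's supply.

Support for 35 µm is limited to one strain and a few products, so our own measurements will decide. We will not assume that they apply to larger or particle-attached cells.

The coarser element will admit more large plankton. We will confirm that the instrument tolerates this and identify our targets by scatter and fluorescence, without treating the filtrate as a defined size fraction.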